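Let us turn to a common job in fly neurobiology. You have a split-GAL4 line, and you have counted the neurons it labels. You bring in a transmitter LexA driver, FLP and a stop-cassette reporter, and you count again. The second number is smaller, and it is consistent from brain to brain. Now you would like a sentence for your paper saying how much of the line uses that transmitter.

Measure that fraction inside the parent genotype, with both labels in the same brain. For GABA, stain the parent and divide the double-positive cells by all reporter-positive cells in each animal. For acetylcholine or glutamate, consider in situ hybridisation, because ChAT and VGlut antibodies label cell bodies poorly.

Why can't you divide the numbers you already have? Doing so assumes that every cell in the second count belongs to the first. But you changed the genotype and the reporter, and the intersection can light up cells you never counted. Those cells push your percentage up and your remainder down, just as consistently in every brain.

You can look for trouble by adding up the cholinergic, GABAergic and glutamatergic intersections. The total can approach twice the parent, although the evidence is too narrow to tell you what your line will do. An excess means overlap, outside cells or both. Even a match proves little, since missed cells can cancel extra ones. So until you have measured within the parent, give separate counts, with no percentage and no remainder.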